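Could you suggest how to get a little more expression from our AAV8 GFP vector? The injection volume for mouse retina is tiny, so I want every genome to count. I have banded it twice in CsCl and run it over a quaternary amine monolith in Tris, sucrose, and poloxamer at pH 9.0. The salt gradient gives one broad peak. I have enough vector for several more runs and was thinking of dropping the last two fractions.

Change the buffer before changing the cut. Put 10 mM MgCl₂ in both gradient buffers, because magnesium determines how well this column distinguishes two kinds of full AAV8 particle. One kind has its VP1 N-terminus outside the shell and seems to transduce less efficiently. It follows your product through both CsCl spins and, without magnesium, mostly sits under the same peak. Dropping two fractions would probably leave much of it behind. The usual 2 mM has not been established for this serotype.

Dilute your sample in low-salt buffer without magnesium, but equilibrate and wash with magnesium present. Ramp to roughly 250 mM NaCl and watch for a distinct peak after the main one. Keep it out of your pool even if its A260/A280 suggests full capsids, and neutralize both fractions straight away.

Rerun a little of each to see that it returns to the same conductivity. Then compare GFP expression over a genome-matched dilution series. Any improvement will probably be small, and the limited cell culture evidence does not guarantee one in retina.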